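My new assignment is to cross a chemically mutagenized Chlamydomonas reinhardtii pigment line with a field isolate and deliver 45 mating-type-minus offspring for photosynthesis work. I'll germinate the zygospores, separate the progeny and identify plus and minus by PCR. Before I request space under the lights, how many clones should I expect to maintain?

Ninety is tempting, but it assumes equal recovery. In the fungus Trichoderma reesei, RutC30 crossed with A2 gives only about a quarter MAT1-2. That doesn't tell me my alga's ratio, but with mutagenesis and two lineages involved, I should measure it.

I'll collect every viable offspring from a few plates, regardless of colour, and type about 100 alongside the parents. If the 95% binomial interval for minus excludes half, I'll use the observed fraction. Otherwise I'll use its lower end. I'll request space for 45 divided by that fraction, plus a sampling margin.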